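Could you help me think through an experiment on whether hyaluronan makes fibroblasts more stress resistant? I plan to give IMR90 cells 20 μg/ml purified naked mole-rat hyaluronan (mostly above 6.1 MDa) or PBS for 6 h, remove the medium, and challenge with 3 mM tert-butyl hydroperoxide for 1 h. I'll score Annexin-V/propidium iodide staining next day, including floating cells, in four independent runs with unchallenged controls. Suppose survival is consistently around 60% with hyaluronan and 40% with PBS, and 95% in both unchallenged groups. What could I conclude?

You could conclude that hyaluronan pretreatment makes IMR90 cells more resistant to this oxidative challenge, raising survival by about 20 percentage points.

The effect repeats across runs, unchallenged survival is equal, and collecting floating cells prevents detachment from hiding deaths. Might leftover hyaluronan simply intercept the oxidant? The full dose is only roughly 50 μM in disaccharide units, against 3 mM peroxide, and most leaves with the medium. What clings to the cells is far too little to consume the challenge, and such a watery coat would barely slow a small, membrane-permeant molecule. The protection therefore points to a change in the cells, although this experiment does not identify the pathway.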